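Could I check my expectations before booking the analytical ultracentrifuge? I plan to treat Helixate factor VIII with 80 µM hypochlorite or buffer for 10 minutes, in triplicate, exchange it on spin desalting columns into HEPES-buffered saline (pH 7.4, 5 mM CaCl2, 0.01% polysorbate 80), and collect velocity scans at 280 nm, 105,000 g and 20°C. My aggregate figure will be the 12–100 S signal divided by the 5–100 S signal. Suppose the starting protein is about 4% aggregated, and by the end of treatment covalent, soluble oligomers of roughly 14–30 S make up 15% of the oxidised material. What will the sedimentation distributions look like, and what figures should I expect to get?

I start with what 280 nm reports: mainly tryptophan and tyrosine, so the area of each peak roughly follows protein mass. Polysorbate also absorbs a little, but its micelles sediment well below 5 S, and desalting removes most small absorbing products. Oxidation could alter the protein's absorbance, but oligomers would have to absorb about a quarter as strongly as monomer for 15% to look like 4%. That is implausible when both have seen the same mild treatment.

Could the column hide the oligomers? I picture particles a few tens of nanometres across, excluded from the bead pores and travelling through gaps measured in micrometres. Precipitate might be filtered out, but these should elute with the monomer. Sticking is possible, yet erasing the difference would require selectively losing roughly three-quarters of them during brief contact, with salt and surfactant present. Equal losses of all species would cancel in the ratio. Comparing protein recovery between the two arms would give a rough check.

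I also wonder whether they would pellet before being seen. At 105,000 g, a 30 S species moves roughly 1 cm per hour, so scans started promptly and repeated every few minutes will capture it. Being covalent, the oligomers will not dissociate along the way. If oxidation had produced none, I would see the same small fast tail in both arms.

I therefore expect both distributions to show a main factor VIII peak at roughly 7–8 S. The control should have a faint tail above 12 S and give about 4%. The oxidised sample should have a proportionally smaller main peak and a broad shoulder or several bumps across 14–30 S, giving about 15%, or up to 18–19% if the original aggregates persist in addition to those oligomers. With adequate loading absorbance, I would allow a couple of percentage points of scatter and go ahead with the booking.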